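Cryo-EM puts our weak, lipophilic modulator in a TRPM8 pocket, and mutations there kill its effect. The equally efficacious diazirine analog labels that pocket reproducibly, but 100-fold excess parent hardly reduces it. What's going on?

Most likely the site is real and your parent is a poor competitor. Competition depends on each compound's free concentration relative to its Kd, so a 100-fold excess can mean little for a weak, greasy compound. With the structure and mutants agreeing, I wouldn't abandon the site.

These are the causes I'd consider, in order:

1. The parent is limited by solubility or partitioning. Spin a mock reaction and measure the supernatant by HPLC, remembering that this still counts compound in micelles. Use the least detergent or lipid that keeps the channel healthy, or compete with a more potent, more soluble ligand for that pocket.

2. The probe binds much more tightly. At equilibrium, 10 µM free probe with a Kd of 1 µM loses only 31% of its labeling to 1 mM free parent with a Kd of 200 µM. Equal efficacy doesn't mean equal potency, so compare full concentration-response curves, then label at or below the probe's EC50.

3. Labeling has run too long. Covalent capture accumulates while the parent exchanges, which erodes protection. Preincubate the parent for 20 to 30 minutes and shorten irradiation until labeling is still rising linearly.

4. Probe and parent fit in the pocket together. This is hard to prove, but docking both into your structure will show whether there is room.

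5. The probe labels from the lipid or detergent. A greasy diazirine can reproducibly hit a reactive residue near a pocket without binding in it, particularly an aspartate or glutamate. Labeling would then rise linearly with probe concentration and persist in a mutant that blocks binding.

6. The channel is in a different state from the one you imaged. Match the cryo-EM conditions, including PIP2, calcium and temperature.

Next time, I'd titrate the probe across its active range, for example 3, 10, 30 and 100 µM, and look for a plateau. Then use the lowest measurable concentration and a short exposure, and compare vehicle, parent at its highest soluble concentration, a potent competitor, and one of your dead mutants. Choose a mutant that keeps the labeled residue, and quantify the pocket peptide itself, since background can swamp protection in whole-protein signals.

If the potent ligand or the mutation removes labeling, your parent is just a poor competitor. If neither does but labeling saturates, report the adduct as unresolved, since a mutation can kill the effect without stopping binding. If it also rises linearly, it is probably weak or nonspecific, so move the diazirine to another position. Your structure and mutants still support the parent's site either way.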